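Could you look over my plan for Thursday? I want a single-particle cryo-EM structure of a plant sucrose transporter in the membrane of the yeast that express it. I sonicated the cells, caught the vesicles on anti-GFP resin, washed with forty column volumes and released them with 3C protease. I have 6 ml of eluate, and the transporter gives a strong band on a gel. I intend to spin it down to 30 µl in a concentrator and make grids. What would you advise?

Grids made straight from that eluate could make a good transporter look hopeless. Even after thorough washing, contrast can be poor, probably because stray proteins and small fragments remain, and a concentrator enriches everything above its cutoff.

Reduce the eluate to 0.5 ml and run it over Superose 6 Increase 10/300 in elution buffer. Pool the void peak, around 8.5–9 ml, where vesicles emerge together ahead of smaller material. Concentrate that to 30 µl and freeze immediately. Evidence for this is limited, so compare with pre-column eluate at matched vesicle concentration and ice thickness.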